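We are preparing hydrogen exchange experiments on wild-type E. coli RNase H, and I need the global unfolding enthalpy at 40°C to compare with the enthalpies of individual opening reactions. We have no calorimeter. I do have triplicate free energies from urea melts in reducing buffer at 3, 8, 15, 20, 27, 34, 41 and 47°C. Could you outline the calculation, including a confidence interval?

Your enthalpy follows from ΔH(T) = ΔHs + ΔCp(T − Ts), where Ts is the temperature of highest stability and ΔHs is the enthalpy at Ts. Since 40°C lies nearly 20 degrees above Ts, errors in ΔCp are greatly magnified.

The main decision is therefore which melts to use. For this construct, apparent ΔG stops declining below about 15°C, and reducing agent does not prevent it. Using all eight temperatures would depress ΔCp and displace Ts, compromising your reference enthalpy.

1. Set aside 3 and 8°C, and fit the rest to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], working in kelvin.

2. Confirm that the withheld values exceed the predicted ones beyond measurement and prediction uncertainty, and document their omission.

3. Repeat the fit from 20°C to make sure ΔCp has stopped rising.

4. Evaluate ΔH at 313.15 K. Resample the triplicates within each retained temperature, refit and recalculate ΔH each time to obtain the interval.

That interval assumes the model is correct, so also state how much ΔH moves with the cutoff.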